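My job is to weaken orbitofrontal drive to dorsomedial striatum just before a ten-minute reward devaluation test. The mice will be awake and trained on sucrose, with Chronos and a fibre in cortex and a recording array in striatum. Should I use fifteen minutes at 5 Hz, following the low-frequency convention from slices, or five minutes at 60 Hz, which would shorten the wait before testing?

My reason for favouring the slow train comes entirely from a different preparation. Rules linking a treatment to an outcome needn't survive such a move, and if I assume they do, I may study the consequences of a manipulation that never happened.

Slice recipes succeed in some awake circuits, but in this one both 5 Hz and theta-burst can leave responses much like controls. Normal behaviour would then persuade me, without grounds, that the pathway is dispensable. It is sustained 60 Hz that strongly depresses responses here. I couldn't have derived that, and I can't tell whether the rate or the 18,000 pulses matters.

I'll provisionally take 60 Hz and, since findings vary between labs, verify it before any behavioural testing. I'll run both trains against a group given only test pulses, recording at 0.2 Hz for 30 minutes before and afterward and counting each mouse once. The depression, after subtracting control drift, must last long enough to cover my test. I'll also log speed, because mice slow down after this train and that could affect their responding.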